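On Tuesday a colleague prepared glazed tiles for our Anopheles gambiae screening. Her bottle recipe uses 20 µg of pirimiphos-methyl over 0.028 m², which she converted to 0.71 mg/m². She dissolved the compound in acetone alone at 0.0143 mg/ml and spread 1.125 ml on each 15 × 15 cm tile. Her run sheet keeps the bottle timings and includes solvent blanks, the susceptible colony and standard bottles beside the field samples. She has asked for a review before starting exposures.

The preparation is sound, and she should proceed. Matching by area becomes misleading when an insecticide needs the adjuvant MERO, as neonicotinoids and flupyradifurone do. Those can be roughly 10–200 times less effective on tiles, so both adjuvant and dose must be worked out afresh. Her solution contains only pirimiphos-methyl and acetone, a combination that behaves much the same in either format at equal surface doses. A broad recalibration is unnecessary.

The numbers also check out. Dividing 0.020 mg by 0.028 m² gives about 0.71 mg/m², and 0.0143 mg/ml × 1.125 ml ÷ 0.0225 m² returns the same dose within rounding.

She should keep her volume and timings fixed and read the controls in the ordinary way. If mosquitoes on the blanks stay healthy and the colony dies on treated tiles, field survivors suggest resistance. If colony mosquitoes survive, she should examine the solution and coating and repeat the run. Any formal resistance report should cite her parallel bottle results, as tiles have no validated discriminating doses.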